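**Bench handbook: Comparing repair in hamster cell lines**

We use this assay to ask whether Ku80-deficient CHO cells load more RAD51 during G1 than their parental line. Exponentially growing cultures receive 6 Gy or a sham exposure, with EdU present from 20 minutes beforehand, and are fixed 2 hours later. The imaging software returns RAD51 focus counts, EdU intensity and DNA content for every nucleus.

The customary analysis counts foci in EdU-negative nuclei with G1 DNA content. That gate also admits daughters of cells irradiated in G2 or mitosis, so a difference between lines could reflect how many damaged cells divided.

1. For each line, prepare sham and irradiated cultures with and without nocodazole, using vehicle controls. Shams alone cannot reveal inherited damage.
2. Find the lowest concentration that accumulates mitoses without anaphases or telophases in shams, starting at 50 ng/mL, because sensitivity varies.
3. Treat from 1 hour before irradiation until fixation, including any medium changes. Any gap lets cells divide.
4. Exclude EdU-positive, mitotic and 4N cells, since cells slipping out of arrest can resemble G1.
5. Score about 200 G1 nuclei per set in three experiments, subtracting each matching sham to remove background.
6. Confirm that irradiated S/G2 cells still form foci in nocodazole, to rule out suppressed recruitment.

Compare the lines on the response that survives the block. Whatever disappears probably came through division.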